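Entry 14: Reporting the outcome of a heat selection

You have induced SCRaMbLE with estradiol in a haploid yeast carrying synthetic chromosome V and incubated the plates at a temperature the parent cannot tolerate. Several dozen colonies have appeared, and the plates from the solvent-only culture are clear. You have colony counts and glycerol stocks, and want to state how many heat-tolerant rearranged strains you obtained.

**Likely problem.** Counting every colony may overstate the answer two- to fourfold. Clear control plates show that the treatment was needed, without measuring background among treated cells. Recombination is often harmful, which favors cells with mutated Cre, or mothers if expression is daughter-specific. Their growth after induction is unexplained. The size of the error is poorly established, so determine it for your strain.

**For existing stocks**

1. Label untested isolates as candidates.
2. Choose some at random and run PCR with primers flanking loxPsym sites. Merely checking that segments are present misses inversions, which may predominate.
3. Sequence several isolates with no PCR change, inspecting split reads and coverage.
4. Calculate p + (1 − p)q, where p is the proportion changed by PCR and q is the proportion of sequenced negatives that prove rearranged. Give the counts and uncertainty, which will be wide if you sequence few.

**For the next selection**

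1. Install a heritable Cre reporter in a ura3 leu2 background. Downstream of a single promoter and start codon, place URA3 and LEU2 facing each other, both without start codons, between oppositely oriented wild-type loxP sites. Cre inverts the pair, turning Ura+ cells Leu+. These sites will not recombine with loxPsym.
2. Set the induction length from a time course of switching and viability. Expect around one cell in a hundred to switch uninduced, and only a minority even after a day.
3. Apply both selections together, using leucine-free plates at a temperature that just blocks the parent. This is the main preventive step. Expect few colonies.
4. Genotype a sample as above. Enrichment should be strong, so the earlier error estimate no longer applies, but Leu+ records only Cre activity.

**Before claiming a cause**

Backcross to wild type and track synthetic PCR tags with heat tolerance. Look for junctions common to independent isolates and rebuild them in the parent. Assay nearby expression, because inversion can suppress a gene by detaching its 3′ untranslated region.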